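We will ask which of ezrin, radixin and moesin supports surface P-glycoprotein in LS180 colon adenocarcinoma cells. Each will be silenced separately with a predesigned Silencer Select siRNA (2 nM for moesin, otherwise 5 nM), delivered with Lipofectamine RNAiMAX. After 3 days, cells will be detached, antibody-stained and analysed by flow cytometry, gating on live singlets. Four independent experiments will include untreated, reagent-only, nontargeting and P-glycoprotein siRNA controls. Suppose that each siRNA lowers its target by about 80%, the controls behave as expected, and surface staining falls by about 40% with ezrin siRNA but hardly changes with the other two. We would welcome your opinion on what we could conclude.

Let's follow P-glycoprotein from its message to the cytometer. It is translated, trafficked to the surface, retained there, and eventually internalized and recycled or degraded. Less synthesis, poorer delivery or faster removal would each reduce staining, so we cannot tell which step changed.

Could the ezrin siRNA act through its relatives? They share sequence, but directly removing about 80% of radixin or moesin hardly changes staining, so incidental silencing of either cannot readily explain a 40% fall. We would need substantial combined silencing, which is unlikely with a predesigned siRNA at 5 nM. An unrelated off-target effect remains possible with one sequence, though nothing here points to it.

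Next we detach the cells, when surface protein could be cleaved or internalized, and then we discard dead cells and clumps. To create this result, those losses would have to be much greater after ezrin silencing. Handling is shared, and the P-glycoprotein siRNA control shows that the surviving signal tracks the transporter, so that explanation is weak. Our final number represents antibody-accessible protein per live cell, leaving the internal pool uncounted.

We can reasonably conclude that ezrin supports surface P-glycoprotein in LS180 cells, while radixin and moesin are individually largely dispensable at this depth of knockdown. Their residual protein or redundancy could conceal a contribution. A second ezrin siRNA or rescue would strengthen the attribution, while claims about anchoring or drug efflux would need measurements of total protein, trafficking or transport.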